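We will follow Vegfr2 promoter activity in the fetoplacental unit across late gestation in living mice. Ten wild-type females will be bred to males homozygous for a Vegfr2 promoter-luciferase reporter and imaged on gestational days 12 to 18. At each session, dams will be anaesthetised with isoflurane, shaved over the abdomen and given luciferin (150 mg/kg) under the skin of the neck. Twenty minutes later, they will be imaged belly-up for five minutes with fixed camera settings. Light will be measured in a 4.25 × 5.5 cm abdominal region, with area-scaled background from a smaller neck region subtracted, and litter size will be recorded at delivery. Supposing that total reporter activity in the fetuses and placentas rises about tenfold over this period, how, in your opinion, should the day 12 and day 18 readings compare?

Let's write the reading as reporter activity, multiplied by a substrate factor and by the fraction of light that escapes, plus background. For the day 18 to day 12 ratio, we care only about terms that change or are subtracted wrongly.

We can take the background first, because we inject at the neck and also measure background there. If that site glowed, scaling it to our roughly 23 cm² abdominal region would oversubtract, especially on day 12. But the dams are wild type, and luciferin gives essentially no light without luciferase. Only the conceptuses inherit the reporter, so the neck should be a reasonable blank, provided the day 12 signal sits clearly above it.

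Next we have substrate delivery. Subcutaneous luciferin is absorbed well, dosing by weight allows for the dam's growth, and twenty minutes is a sensible time to sample. The placenta restricts access to the fetus, but a constant restriction cancels in our ratio. Transfer may shift as the placenta matures, though it would need to fall about tenfold to hide the rise, which is unlikely in a growing exchange surface.

Finally, we have the light path. Larger fetuses absorb more of their own light and overlap, but the distended uterus also presses against a stretched abdominal wall. These effects partly offset each other, and our large region collects most of the light that emerges. A net distortion of roughly twofold is plausible, but one that erases the trend is not.

We should therefore expect the corrected day 18 reading to be much higher than day 12, on the order of tenfold, without treating the ratio as exact. Comparing each dam with herself cancels litter size, barring fetal losses. The increase will reflect total fetoplacental activity, including the contribution of tissue growth.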